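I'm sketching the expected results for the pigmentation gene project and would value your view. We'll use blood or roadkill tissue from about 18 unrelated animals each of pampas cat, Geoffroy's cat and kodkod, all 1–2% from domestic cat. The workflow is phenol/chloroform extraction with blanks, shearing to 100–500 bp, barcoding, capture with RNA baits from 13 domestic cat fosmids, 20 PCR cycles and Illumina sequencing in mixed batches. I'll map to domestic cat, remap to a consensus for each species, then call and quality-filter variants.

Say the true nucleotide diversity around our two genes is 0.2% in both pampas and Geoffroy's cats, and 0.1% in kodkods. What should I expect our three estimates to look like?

Imagine a stretch of DNA beside one of your genes. In blood it stays largely intact, while in roadkill it spends hours or days being cut by nucleases, with occasional bases oxidised or deaminated. You will shear it to 100–500 bp anyway, so breakage mainly costs yield. Damaged bases fall at scattered positions in individual molecules, whereas a true heterozygous allele appears in about half of them. With reasonable unique coverage, false calls should be far below the one difference per thousand bases you expect in kodkods.

Once barcoded, the fragment is melted and spends hours finding a domestic cat RNA bait. It meets only one or two mismatches per hundred bases, which a long RNA–DNA hybrid tolerates well. Its counterpart from the other chromosome is usually identical over that length, or differs at one base, so the two are captured and survive washing almost equally. Losing heterozygotes would take a strong imbalance, which is unlikely outside large indels, and remapping to each species' consensus removes most of the corresponding mapping bias.

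The fragment is then copied for 20 cycles and sequenced among other animals' molecules. It may be overcopied or occasionally acquire the wrong barcode. Reads from another species could inflate diversity, particularly in kodkods, but they would need to make up roughly a fifth of an animal's reads at a site to pass as a heterozygote. Misassignment is typically around a percent or less. Only a very poor library is likely to be vulnerable to that or to allele dropout, and it should fail your depth filter after duplicate removal.

The sequence you read should therefore still represent the animal. Expect about 0.2% for pampas cat, 0.2% for Geoffroy's cat and 0.1% for kodkod, calculated over callable sites. With about 36 chromosomes per species, the first two will not match exactly, but kodkods should show roughly half their diversity.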